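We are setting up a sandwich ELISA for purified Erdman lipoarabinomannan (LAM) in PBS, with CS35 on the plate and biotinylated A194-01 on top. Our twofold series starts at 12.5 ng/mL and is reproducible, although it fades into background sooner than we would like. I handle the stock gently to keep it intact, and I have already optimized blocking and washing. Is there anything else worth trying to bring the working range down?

Try removing the antigen's esters. Keeping LAM intact preserves succinates that probably obstruct your antibodies, while its lipid anchor offers no net advantage under antibody capture.

Combine equal volumes of stock and 0.5 N NaOH, start with two hours at 37 °C, neutralize and desalt. Give a control premixed acid and base. Equalize recovered carbohydrate, titrate both with four extra dilutions for the treated sample, and compare EC50 values. The plateau should arrive at roughly eight- to tenfold lower concentration in buffer. The benefit in clinical specimens is unproven.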